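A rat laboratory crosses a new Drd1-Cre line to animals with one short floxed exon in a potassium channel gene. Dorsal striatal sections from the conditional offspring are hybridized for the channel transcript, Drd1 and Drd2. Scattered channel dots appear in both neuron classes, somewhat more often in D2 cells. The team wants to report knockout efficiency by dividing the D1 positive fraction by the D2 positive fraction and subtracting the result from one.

**1. What does that calculation assume?**

It assumes that D2 cells are normal. Deletion records all past Cre activity, whatever markers a cell now expresses. In mice, GENSAT Drd1-Cre can remove a floxed transcript from most accumbens shell D2 neurons. That evidence is narrow and its mechanism unsettled, so this rat line may be selective, but only comparison with Cre-negative rats will show whether D2 expression is intact.

**2. Do the remaining dots prove that the gene survives?**

No. A probe aimed at a short deletion may also bind retained exons, and permissive scoring can call around a fifth of null cells positive. Check the probe boundaries, test for truncated transcripts by RT-PCR across the deletion, and obtain germline-null tissue if possible.

**3. What should the team calculate?**

They should process the three genotypes together, set thresholds on Cre-negative and null sections, and score blind. Within each neuron class, retention is (conditional − null) / (Cre-negative − null), using positive fractions. Selectivity requires almost no D1 retention and almost complete D2 retention.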